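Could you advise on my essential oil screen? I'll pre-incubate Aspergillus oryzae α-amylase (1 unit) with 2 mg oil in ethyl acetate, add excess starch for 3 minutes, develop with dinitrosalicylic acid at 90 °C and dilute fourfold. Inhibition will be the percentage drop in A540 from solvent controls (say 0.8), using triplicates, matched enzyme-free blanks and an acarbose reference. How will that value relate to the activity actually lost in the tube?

The percentage drop in absorbance equals the percentage of activity lost if product accumulates steadily and colour is proportional to product. By the usual definitions, one unit releases roughly 1 mg of maltose equivalents, or 3 µmol, in three minutes. With starch in excess, the control should stay near its initial rate, and the alkaline reagent and heat then stop the reaction.

The first possible distortion is a nonproportional colour response. A typical millilitre of reagent contains roughly 40 µmol of dinitrosalicylic acid, more than ten times the reducing sugar, so it should not run out. The diluted reading of 0.8 is also within the photometer's linear range. At the low end, dissolved oxygen destroys a little sugar, often giving a small negative intercept. If that offset were roughly 0.04 absorbance units, a true 50% loss would read as about 52.5%. It would have to be several times larger to mislead a screen, although nearly complete inhibition will be poorly resolved.

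The second is that ethyl acetate hydrolyses in hot alkali, consuming the base needed for colour development. Each 10 µl supplies about 0.1 mmol, against roughly 0.4 mmol of hydroxide per millilitre of reagent, so several tens of microlitres remaining in the tube could suppress the colour. However, a solvent control reaching 0.8 after dilution shows that adequate alkali remains, and equal solvent volumes make the effect common to both tubes. Colour, turbidity or reducing compounds from the oil are subtracted by the matched enzyme-free blanks.

The blank-corrected percentage should therefore track the activity actually lost, relative to the solvent control, to within roughly a few percentage points over most of the range. Readings of 0.6, 0.4 and 0.2 correspond to about 25%, 50% and 75% inhibition. Converting through a maltose curve would change these little, and the calculation can be used as planned.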